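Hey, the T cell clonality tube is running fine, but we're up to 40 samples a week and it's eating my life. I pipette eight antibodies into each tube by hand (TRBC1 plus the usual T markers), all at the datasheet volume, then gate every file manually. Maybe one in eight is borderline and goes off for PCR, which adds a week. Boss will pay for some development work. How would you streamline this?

I'd spend the money on adding TRBC2, moving to a titrated premix and building an analysis template, in that order so you only validate once.

TRBC2 should cut your PCR referrals. With TRBC1 alone, a dim population could be weakly TRBC1-positive or truly negative, even in benign samples, and staining both usually settles it. Some TRBC2 antibodies, including SAM.2, can miss positive cells and skew the ratio toward TRBC1. Performance varies between labs, so check on several healthy donors that yours gives two distinct clusters with only a few percent double negatives. Put TRBC2 on a bright fluorochrome and test it with your CD3 clone, since antibodies to the same complex can interfere. Exclude γδ cells, and keep a cytoplasmic version for populations lacking surface CD3, though some tumors lack both chains even then. Review your last 20 borderlines first. If most were small CD8 clones of uncertain significance, you need a reporting rule, because neither TRBC2 nor PCR establishes malignancy.

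Next, titrate each antibody over five or six twofold dilutions at your usual cell number and volume. Many work at half or a quarter of the datasheet amount. Make a weekly cocktail for about 48 tests, keep it dark at 4°C and verify its shelf life against fresh mix, watching for tandem breakdown. Multiple polymer dyes need their staining buffer and may need adding on the day. Custom dried tubes cost more, but are better if stability is poor or several people run the assay.

For analysis, have the template gate time, singlets, lymphocytes and αβ T cells, then show TRBC1 against TRBC2 for each CD4/CD8 subset and any aberrant population. Flagging TRBC1 fractions above 85% or below 15% is a common starting point, but confirm your own limits and minimum event count. Still look over every case, since small clones hide within normal overall ratios. At 40 samples a week, I'd only pay for automated clustering if review remains the bottleneck.

Finally, run old and new methods together on roughly 30–40 samples, including normals, reactive cases, known clones and borderlines with PCR results. Keep PCR for unresolved or clinically discordant cases. Meanwhile, a daily master mix of your current panel will remove most of the pipetting.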